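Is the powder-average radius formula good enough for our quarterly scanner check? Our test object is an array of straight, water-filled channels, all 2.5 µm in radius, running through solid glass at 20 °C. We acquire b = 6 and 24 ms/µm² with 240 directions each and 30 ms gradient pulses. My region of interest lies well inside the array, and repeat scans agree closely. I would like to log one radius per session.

Data like these arise when walls restrict water's sideways motion. The direction-averaged signal then falls as 1/√b, with a little extra decay that encodes channel radius.

In brain tissue, glial processes can contribute to that decay and inflate a perfectly repeatable estimate. There you would compare radii from the spherical mean and spherical variance before attributing either to axons. Your channels run through solid glass, however, so all the signal comes from one population of cylinders. The usual formula is appropriate.

Obtain each shell's spherical mean, SM, with a Rician likelihood fit, divide by the unweighted signal, and average over your region, aiming for an SNR of at least 100. Set y = √b·SM and calculate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where shell 1 is the lower one and κ = 7γ²G²δ/(48D₀). Here γ is the gyromagnetic ratio, G the gradient amplitude, and δ the pulse duration.

Use D₀ ≈ 2.0 µm²/ms for water at your temperature. That makes r²/D₀ about 3 ms, comfortably shorter than your pulses. Log the result against the nominal radius.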